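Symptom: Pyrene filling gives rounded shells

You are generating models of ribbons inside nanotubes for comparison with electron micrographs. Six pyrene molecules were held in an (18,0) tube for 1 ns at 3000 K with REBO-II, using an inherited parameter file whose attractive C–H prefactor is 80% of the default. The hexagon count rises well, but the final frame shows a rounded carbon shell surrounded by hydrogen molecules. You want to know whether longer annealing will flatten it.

That 80% prefactor leaves a C–H bond of only about 3.2 eV. Ribbons need roughly 3.7–4.0 eV, so that fusion proceeds while hydrogen still caps the edges. Stripped edges curl shut, and extra annealing is unlikely to reopen them.

Restore the prefactor, raise the attractive C–H exponent β from 1.4344 to 1.54 Å⁻¹, and restart from pyrene, keeping all hydrogen. The window is narrow, so scan 1.50–1.57 in 0.01 increments. Select for many hexagons, a mean distance from the best-fit plane near 0.7 Å, and about 0.3 bound hydrogens per guest carbon.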